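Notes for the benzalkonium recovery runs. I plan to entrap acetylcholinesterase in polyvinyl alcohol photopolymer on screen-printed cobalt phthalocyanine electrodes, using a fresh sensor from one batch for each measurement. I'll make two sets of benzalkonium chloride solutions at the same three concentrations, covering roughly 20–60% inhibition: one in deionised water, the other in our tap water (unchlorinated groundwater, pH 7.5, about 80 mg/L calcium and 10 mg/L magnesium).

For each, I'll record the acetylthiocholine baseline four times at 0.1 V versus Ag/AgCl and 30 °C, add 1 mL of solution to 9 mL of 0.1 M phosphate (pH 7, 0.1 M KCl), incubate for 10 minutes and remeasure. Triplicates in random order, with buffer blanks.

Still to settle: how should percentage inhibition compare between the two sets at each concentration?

The difference between your sets is what the groundwater brings into the cell, and dividing by each sensor's baseline won't cancel that, because the water arrives afterwards. Calcium and magnesium are the obvious candidates, since cations can alter acetylcholinesterase activity and compete with benzalkonium at anionic sites. However, your roughly 2 mM calcium and 0.4 mM magnesium become 0.2 and 0.04 mM after dilution, and phosphate complexes part of that. Appreciable effects would generally need millimolar free concentrations, particularly against a background ionic strength of roughly 0.3 M. The buffer also fixes the pH, and the KCl swamps any added chloride at the reference electrode.

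The other possibility is that less benzalkonium reaches the enzyme. Hardness does not precipitate cationic surfactants as it does soap, and although a trace of calcium phosphate could form in the buffer, it is unlikely to remove much in ten minutes. Clean groundwater should carry little organic matter to bind the biocide, and there is no chlorine to attack the enzyme or oxidise thiocholine. Adsorption to vessels should be similar in both sets if the containers and standing times match.

I would expect essentially the same percentage inhibition in both waters at each concentration, rising together from about 20% to 60%. Differences should lie within sensor-to-sensor scatter, roughly a few percentage points, giving recoveries near 100%. An unspiked tap-water blank would confirm this cheaply, but the plan is sound as it stands.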